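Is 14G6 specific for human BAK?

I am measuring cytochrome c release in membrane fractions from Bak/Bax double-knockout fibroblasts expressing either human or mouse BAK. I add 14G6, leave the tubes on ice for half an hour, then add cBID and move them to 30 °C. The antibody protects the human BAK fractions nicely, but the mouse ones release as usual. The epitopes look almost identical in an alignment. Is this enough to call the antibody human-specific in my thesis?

No. 14G6 can inhibit mouse BAK, but it needs pre-incubation at 30 °C before you add cBID.

It binds mouse BAK more slowly and much more weakly, so ice leaves much of the protein unbound. Once cBID is present, warming sets binding against activation, which destroys the epitope and releases cytochrome c irreversibly. Your human control shows only that the antibody works. The alignment also misses something: a neighboring loop must move for binding, and it may be held more tightly in mouse BAK. That explanation remains a hypothesis.

1. Pre-incubate both kinds of fraction with antibody at 30 °C, with a parallel set on ice. Start with 5 µg per 50 µL for 30 minutes, and expect that you may need to optimize.
2. If you have rate constants, estimate equilibrium occupancy as C/(C + KD), and the time to reach 95% of it as 3/(kon × C + koff). C is the concentration of binding sites, assumed to be in excess, and is about 1.3 µM here. A KD near 1 µM, as for mouse BAK, predicts only about half occupancy. Constants from soluble protein at 25 °C are rough guides for membranes and do not carry over to ice.
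3. Add cBID and assay release. Keep equally warmed tubes without cBID, both with and without antibody, because heat alone can activate BAK, as it does at 43 °C.
4. Run a native gel shift on aliquots saved after each pre-incubation. Better binding should go with better protection.
5. If the block is incomplete, pre-incubate longer until the shift stops increasing, then use more antibody. Time alone cannot lift that plateau.
6. State the conditions in your thesis. Your present mouse result is inconclusive.

For other antibodies, treat this as a cheap check with limited precedent. It cannot supply a missing epitope, is unsuitable for samples that spoil when warm, and adds nothing if cold binding is complete.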